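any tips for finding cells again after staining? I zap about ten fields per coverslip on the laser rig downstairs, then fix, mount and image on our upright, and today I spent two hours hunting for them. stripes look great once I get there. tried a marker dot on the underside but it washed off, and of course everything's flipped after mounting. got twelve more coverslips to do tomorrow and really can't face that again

Scratch the mark in. Before irradiating, use a diamond scribe to make a small, lopsided L on the cell side of each coverslip, pressing lightly and keeping the cells wet. With no scribe, scrape the L through the monolayer with a pipette tip, which works well if it's reasonably confluent. Either survives staining, and the unequal arms tell you the orientation however it flips.

Put your ten fields in one adjacent row, starting a few fields from the corner of the L to avoid injured cells and running parallel to its long arm. Save a low-magnification picture and note the spacing. Make a mirrored copy too, so you have a map for either orientation.

Mount every coverslip with the L facing the same way. On the upright, find it at 10x, then follow the row in your brightest damage channel, ideally γH2AX, at 10x or 20x. Save the positions before adding oil. If the stage is motorised, a quick tile scan around the mark is easier still. Try the scratch on a spare first, since coverslips crack easily.

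For future batches, order etched gridded coverslips and just note the squares, but there's no need to replate tomorrow's cells.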